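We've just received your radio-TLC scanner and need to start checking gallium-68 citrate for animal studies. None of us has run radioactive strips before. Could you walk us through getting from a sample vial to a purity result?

You'll separate the sample on a strip, then measure what fraction of the activity travels as citrate. Arrange shielding, dosimetry and waste handling with your radiation safety officer first.

1. Cut iTLC-SG strips about 1.5 by 10 cm and lightly pencil an origin 1.5 cm from the bottom.
2. Put 5 mm of 9:1 methanol and glacial acetic acid in a covered jar.
3. Spot 1 to 2 µL of product. On another strip, spot generator eluate as a free gallium control.
4. Develop separately, with the spots above the liquid, until the solvent is 1 cm from the top. Mark the front.
5. Dry the strips and wrap them in film to keep the scanner clean.
6. Scan for one to two minutes using the manual's gallium-68 settings. Aim for at least 10,000 counts, staying within the detector's count-rate limit.
7. Subtract background, divide the migrating citrate counts by the whole-strip counts and multiply by 100. A usual target is at least 95%.

Uncomplexed and colloidal gallium should remain near the origin, so trust the result only if your control does. If peaks streak, try smaller spots, then iTLC-SG in acetate buffer (1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water). Avoid Whatman paper with this buffer, as some free gallium can run with the product and inflate the purity. This varies between labs, so check any new system with the same control. Practise in duplicate before your first animal day.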